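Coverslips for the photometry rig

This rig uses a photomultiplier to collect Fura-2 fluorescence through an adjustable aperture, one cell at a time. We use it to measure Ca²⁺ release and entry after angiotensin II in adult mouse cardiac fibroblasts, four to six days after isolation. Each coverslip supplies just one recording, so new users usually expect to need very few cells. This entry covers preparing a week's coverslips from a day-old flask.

1. Spot 10,000 pre-plated cells in 10 µL on dry glass, no wider than 6 mm. This keeps density above roughly 300 cells/mm². Scattered cells become myofibroblast-like, with diminished release and sometimes no detectable entry.
2. Incubate humidified for 1–2 hours before adding 1–2 mL of medium, because earlier flooding disperses unattached cells.
3. Close the aperture within one central cell. Isolated cells at the edge are tempting but may respond poorly.
4. Verify entry in controls, since the density figure is tentative. If entry is absent, try several densities.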